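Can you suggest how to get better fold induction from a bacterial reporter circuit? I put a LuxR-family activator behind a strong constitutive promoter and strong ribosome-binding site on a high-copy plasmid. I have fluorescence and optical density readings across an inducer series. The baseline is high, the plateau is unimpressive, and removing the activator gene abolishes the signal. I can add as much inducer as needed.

Both ends of such a curve depend on activator abundance: a large excess raises the baseline and can lower the plateau. Adding more would therefore probably backfire. Cut activator translation about a hundredfold with BBa_B0033, try an even weaker design too, and keep reporter translation strong. Repeat the titrations beside your original, since this is established mainly for BjaR. The half-maximal concentration will probably rise, so dose at ten to twenty times its new value. Select the best induced-to-uninduced ratio whose baseline remains measurable above autofluorescence.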